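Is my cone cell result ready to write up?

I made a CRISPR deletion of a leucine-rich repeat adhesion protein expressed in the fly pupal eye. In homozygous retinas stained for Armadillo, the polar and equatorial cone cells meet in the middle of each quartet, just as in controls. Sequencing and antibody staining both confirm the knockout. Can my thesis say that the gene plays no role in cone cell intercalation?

A junction's fate can depend on its adhesion relative to competing junctions, so an entirely mutant eye may stay balanced and look normal. Before writing "no role," make small, marked FLP/FRT clones of your deletion. Classify ommatidia by which cells are mutant: anterior/posterior cones, polar/equatorial cones, or the surrounding primary pigment cells, distinguishing one from both in each pair. After wild-type intercalation finishes, calculate the defective fraction separately for each class, since pooling hides strong effects. Compare with wild-type ommatidia alongside and with your homozygotes. Normal results across well-sampled classes would support a stronger negative claim.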